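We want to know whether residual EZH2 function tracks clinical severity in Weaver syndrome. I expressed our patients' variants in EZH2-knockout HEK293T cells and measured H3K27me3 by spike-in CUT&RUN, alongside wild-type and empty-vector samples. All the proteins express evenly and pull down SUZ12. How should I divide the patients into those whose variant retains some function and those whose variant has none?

Before grouping patients, rerun the panel with a catalytically dead EZH2 rescue that expresses and assembles normally. Knockout can raise EZH1, while active or inactive EZH2 lowers it again. Empty vector may therefore contain background your variants lack, and subtracting it would push weak alleles into your "none" group.

Score each replicate's signals as 100 × (variant − dead)/(wild type − dead), and assign residual function to variants reproducibly above zero. Evidence for this effect is limited, so plot empty vector on that scale to see whether it matters in your cells.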